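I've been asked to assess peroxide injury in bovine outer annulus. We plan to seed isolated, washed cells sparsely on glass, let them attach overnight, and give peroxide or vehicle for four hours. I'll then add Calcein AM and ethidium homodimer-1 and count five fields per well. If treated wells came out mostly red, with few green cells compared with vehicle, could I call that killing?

Part of my evidence would be a missing signal from a reagent supplied from outside. Wherever dense material surrounds a target, that can simply mean that the reagent never arrived. Pieces of outer annulus are a known example: calcein can miss their living cells, probably because it penetrates the matrix poorly, while ethidium still marks the dead. Healthy pieces can read about 3% viable, which is why they need collagenase pretreatment and fresh live controls for each region.

But that requires tissue around the cells, and mine will be lying separately on glass, bathed in dye. There is no dense matrix to cross. I'll stain directly, calculate 100 × green/(green + red), and read a reproducible fall relative to vehicle as cell death caused by the treatment.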